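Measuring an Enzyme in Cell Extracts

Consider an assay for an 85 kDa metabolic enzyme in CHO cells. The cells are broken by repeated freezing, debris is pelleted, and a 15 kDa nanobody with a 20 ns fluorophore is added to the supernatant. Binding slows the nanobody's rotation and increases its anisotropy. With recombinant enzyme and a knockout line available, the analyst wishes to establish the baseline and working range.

The baseline should be established only after nucleic acids have been digested. Centrifugation leaves soluble DNA and RNA behind, and their effect on viscosity cannot be predicted from protein content.

The Perrin relation, r = r0/(1 + τ/θ), links anisotropy to lifetime τ and rotational correlation time θ. With r0 near 0.4, this probe should span roughly 0.12 to 0.30. Slowing the free probe from a θ of 9 ns to 13.5 ns raises the baseline to 0.16, consuming about a fifth of that span. Blank correction cannot win it back.

Extracts are therefore prepared without EDTA, supplemented with 5 mM MgCl2, and incubated with a nuclease active on both DNA and RNA before spinning. Ninety minutes at 37 °C is a starting point, with colder conditions for fragile proteins. Treatment is extended until a nonbinding control probe gives a steady reading, and target integrity is verified by immunoblot. Standards are made in knockout extract treated likewise.

Because viscosity is only the suspected mechanism, and dye binding may contribute, the improvement is measured against an enzyme-free incubation.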